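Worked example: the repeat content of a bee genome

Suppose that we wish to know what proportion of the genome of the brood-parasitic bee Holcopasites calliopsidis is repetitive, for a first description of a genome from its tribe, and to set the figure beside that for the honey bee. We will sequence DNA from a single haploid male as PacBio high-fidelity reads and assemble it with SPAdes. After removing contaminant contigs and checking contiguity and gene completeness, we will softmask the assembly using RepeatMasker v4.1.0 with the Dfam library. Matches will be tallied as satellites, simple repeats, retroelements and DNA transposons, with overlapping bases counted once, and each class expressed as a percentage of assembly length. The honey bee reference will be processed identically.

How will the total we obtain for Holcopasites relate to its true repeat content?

RepeatMasker finds interspersed repeats by their resemblance to sequences in a library. That approach was developed on human and other well-studied genomes, whose repeat families had already been catalogued. It relies on the genome's repeats having close relatives in the library, since anything unrecognised is counted as non-repetitive, however many copies exist.

Holcopasites is poorly placed to meet that requirement. The Dfam library of that software generation is concentrated on mammals and a few model organisms, and this is the first genome from the tribe. Transposable elements and satellites turn over rapidly, so families separated from catalogued relatives by tens of millions of years often escape nucleotide matching. Simple repeats, which are detected from their own periodicity, will be recovered, along with some conserved element fragments. Much of the remainder will be missed, plausibly enough to lower the total severalfold.

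Identical processing does not make the honey bee comparison fair, because the loss depends on each species' repeats and their representation in the library. The honey bee is unusually poor in transposable elements and has relatively little to miss. A much more repetitive bee could therefore return a similarly low figure.

Assembly adds a probable loss in the same direction. Accurate long reads from a haploid male help, but SPAdes was designed around short reads and small genomes, and may collapse or omit long repeat arrays. Good gene completeness would not reveal this.

The total will thus be a substantial underestimate, skewed towards simple repeats, and should be described only as the fraction recognised with Dfam. A better estimate requires building a de novo library for each species with RepeatModeler2 or a similar tool, removing host gene families, combining it with Dfam and remasking, with unclassified repeats included in the tally. Comparison with a hifiasm assembly and a read-based k-mer estimate would indicate how much repetitive sequence the assembly itself lost.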